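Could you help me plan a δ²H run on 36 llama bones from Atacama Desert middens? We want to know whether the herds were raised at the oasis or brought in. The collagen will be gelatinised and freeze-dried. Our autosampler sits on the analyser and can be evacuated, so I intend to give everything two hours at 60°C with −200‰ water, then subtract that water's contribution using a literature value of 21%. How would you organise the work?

What stands out is the pairing of a mild, online equilibration with a figure from mostly offline work. With your settings, gelatinised collagen from hyperarid burials shows about 6% exchangeable hydrogen, generally 5–10%. If a llama's true value were 0‰ and 6% exchanged, you would read −12‰, ignoring fractionation. Your 21% correction would turn that into +38‰, which could make a local animal look imported. The fraction is not the same in every lab, so establish it on your instrument.

1. Weigh two 0.3–0.4 mg portions of every extract, one for each batch. Add open keratin and caffeine standards and sealed reference waters to both batches.
2. Keep your −200‰ water and obtain a second near +800‰.
3. Flush the loaded carousel at 200 mL/min for at least 20 minutes, then evacuate it.
4. Equilibrate the first batch with the light water for two hours at 60°C. Remove the remaining vapour and analyse without admitting air. Treat the second batch identically with the heavy water.
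5. For each bone, calculate f = (δheavy portion − δlight portion) / [α(δheavy water − δlight water)]. State α, your fractionation factor between exchangeable hydrogen and water.
6. Find δexchangeable = α(δwater + 1000) − 1000, followed by δnon-exchangeable = (δtotal − f × δexchangeable) / (1 − f).

Before committing the whole collection, put three extracts through this in replicate. Repeat with a longer or hotter equilibration, leaving the final drying unchanged. If f and the corrected values agree within error, stay with two hours. If f climbs, the first thing to try is lengthening equilibration for samples and standards until it levels off.

Pairs only about 60‰ apart are no reason to discard a run. Use each bone's own fraction, and compare the herds on those corrected values.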